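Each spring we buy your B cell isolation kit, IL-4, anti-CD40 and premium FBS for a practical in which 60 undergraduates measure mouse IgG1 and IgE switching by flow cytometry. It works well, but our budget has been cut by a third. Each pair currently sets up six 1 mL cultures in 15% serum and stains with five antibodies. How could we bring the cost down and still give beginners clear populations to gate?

The best saving is to shrink the cultures to 200 µL in flat-bottom 96-well plates, keeping your current cells per mL and reagent concentrations. For 30 pairs with six cultures each, that takes the class from 180 mL to 36 mL, cutting cells, IL-4, anti-CD40 and serum by 80%. Seeding around 40,000 to 100,000 cells per well should leave enough to collect 10,000 to 20,000 live events. Fill the outer wells with sterile PBS to limit evaporation. If your students tend to lose pellets, 500 µL in 48-well plates is more forgiving and still halves consumption.

Keep the same FBS at 15%. The smaller cultures need only about 5.4 mL in total, so a lower percentage or cheaper grade would save little and could weaken IgE, already your hardest population to gate. Buy a smaller bottle or freeze aliquots for next year, and use BSA or inexpensive serum in the staining buffer.

Next, reduce the panel to anti-IgG1, anti-IgE and a fixable viability dye. Purified B cells don't need a lineage marker, although B220 is worth keeping if that gate is part of the lesson. Put IgE on PE and IgG1 on APC for bright signals with little compensation. Titrate both, since half or a quarter of the suggested amount often suffices, and hand out a master mix for 50 µL stains. Keep any step you use to strip or block surface-bound IgE, because IgE captured by CD23 blurs the gate.

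Have a demonstrator do one pooled isolation. The class should need no more than about 20 million B cells, typically one or two spleens, so a smaller kit may do. One shared set of compensation controls is enough, but let each pair keep a no-IL-4 culture for setting gates.

Together, these changes should cover your one-third cut, depending on pack sizes. Before ordering, compare the small format with your 1 mL cultures once, and for the class itself, grow a few spare wells for anyone whose culture fails.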